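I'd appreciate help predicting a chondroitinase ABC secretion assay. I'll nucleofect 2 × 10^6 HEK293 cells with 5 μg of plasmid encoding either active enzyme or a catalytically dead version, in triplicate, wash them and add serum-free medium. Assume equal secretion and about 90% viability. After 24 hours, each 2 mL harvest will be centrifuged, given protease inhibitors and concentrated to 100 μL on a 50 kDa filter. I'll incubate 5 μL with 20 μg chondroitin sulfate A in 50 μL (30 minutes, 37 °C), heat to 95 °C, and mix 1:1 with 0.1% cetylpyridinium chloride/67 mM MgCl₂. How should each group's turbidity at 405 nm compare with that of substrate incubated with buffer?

Turbidity here comes from cetylpyridinium precipitating long polyanions, so we should ask whether DNA concentrated with the medium could mimic undigested substrate. Each reaction receives 5% of the harvest. Even if all the plasmid survived washing, we would add only 0.25 μg. About 200,000 dead cells, at roughly 10 to 15 pg each, could contribute another 0.1 to 0.15 μg. Against 20 μg of chondroitin sulfate, that is about 2% at worst, and it is shared by both groups. We would need several micrograms to distort the comparison.

Does the precipitant run out? We have roughly 40 nmol of disaccharide units, carrying 80 nmol of charge, against about 140 nmol of cetylpyridinium, so there is enough.

Now we can check the digestion rate. The enzyme is over 100 kDa, so the filter should retain it. Complete digestion in 30 minutes takes roughly 1.3 milliunits, or on the order of 10 ng of fully active enzyme. That corresponds to roughly 100 ng/mL in the original medium, which is plausible for a secreted construct. Turbidity also falls before digestion is complete, because short fragments precipitate poorly.

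We should therefore expect the active-enzyme samples to be clearly less turbid than substrate with buffer, while the catalytically dead samples stay about equal to that control. The size of the drop depends on the yield of active enzyme. If readings reach the no-substrate background, we would dilute the concentrate before estimating activity.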